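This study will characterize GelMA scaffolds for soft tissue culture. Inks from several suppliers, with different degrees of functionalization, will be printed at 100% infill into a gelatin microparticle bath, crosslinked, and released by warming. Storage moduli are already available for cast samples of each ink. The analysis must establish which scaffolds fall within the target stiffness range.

We will provisionally divide each cast modulus by 15–20, recognizing that scaffolds may be softer yet. Ordinary dilution and porosity allowances predict only about a threefold drop. The larger loss probably arises from entrapped bath particles melting away, regardless of infill, and can exceed the differences between inks.

Because this divisor may not transfer between formulations, final selection will rest on direct measurements. For each ink, we will test about three independent print batches after release, alongside castings under identical conditions, and report the cast-to-print ratio with its spread.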